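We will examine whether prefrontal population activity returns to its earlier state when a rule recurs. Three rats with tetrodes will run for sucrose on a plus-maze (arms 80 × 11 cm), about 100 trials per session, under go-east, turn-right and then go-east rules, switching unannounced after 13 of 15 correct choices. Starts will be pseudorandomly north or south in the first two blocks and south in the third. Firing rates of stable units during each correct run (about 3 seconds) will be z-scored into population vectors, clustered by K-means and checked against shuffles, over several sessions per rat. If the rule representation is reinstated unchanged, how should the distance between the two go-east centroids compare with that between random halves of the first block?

Let's imagine that the two go-east blocks separate cleanly, beat the shuffles, and persuade us wrongly that the representation has changed. Working backwards, we ask which trials made each centroid. The first block mixes north starts, which require a left turn to go east, with south starts, which require a right turn. The third contains only south starts and right turns. Random halves of the first block both contain the same mixture, and shuffling cannot tell us whether a difference comes from rule or route.

Prefrontal firing commonly varies with position, trajectory and turn, often as much as with rule. If the two routes' mean vectors are a distance D apart, the first centroid lies about halfway between them, while the third sits at the south end. We get an offset of roughly D/2 with no change in rule coding. To matter, it need only rival the sampling error between the halves, which is likely. Changes in speed or slow drift could add to it, but the route imbalance is built into every session.

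There is also a behavioural problem. From the south, turning right and going east are the same response. The rat can pass the third block without an error while still following turn-right, and rewards never signal a switch. We can assume reinstatement for this prediction, but real performance would not demonstrate it.

Even with unchanged reinstatement, then, we should expect the go-east centroids to lie farther apart than the random halves. We should compare only south-start trials from both blocks, matching trial numbers and accounting for speed and path, against a south-only baseline. Better still, we should keep both starts in the third block, which balances the routes and forces the rat to return to go-east.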